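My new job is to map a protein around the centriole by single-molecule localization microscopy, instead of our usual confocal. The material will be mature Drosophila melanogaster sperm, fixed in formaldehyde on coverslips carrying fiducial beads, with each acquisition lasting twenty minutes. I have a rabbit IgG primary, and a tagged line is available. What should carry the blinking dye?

Everyone will ask about drift, but the beads let me correct that. The harder issue is that I'll be building a structure out of probe positions. A probe bound in the wrong place is localized as precisely as one bound correctly, and if it favors one site, it looks like architecture.

In methanol-fixed mature sperm, the centriolar region attracts most of the goat and donkey IgG secondaries tested, even with the primary omitted. With no known mechanism, I can't say whether formaldehyde changes that. If it doesn't, I might draw an extra domain beside the centriole where my protein never goes.

I'll put the dye on an anti-rabbit alpaca VHH, with chicken IgY as second choice. Neither shows this binding, though few conjugates have been tried. I'll reconstruct secondary-only mature sperm with identical settings, and accept the reagent only if no cluster appears at the nuclear base. Early spermatids could pass that test misleadingly. Then I'll run matched nonimmune rabbit IgG in place of the primary, and confirm any domain in the tagged line.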